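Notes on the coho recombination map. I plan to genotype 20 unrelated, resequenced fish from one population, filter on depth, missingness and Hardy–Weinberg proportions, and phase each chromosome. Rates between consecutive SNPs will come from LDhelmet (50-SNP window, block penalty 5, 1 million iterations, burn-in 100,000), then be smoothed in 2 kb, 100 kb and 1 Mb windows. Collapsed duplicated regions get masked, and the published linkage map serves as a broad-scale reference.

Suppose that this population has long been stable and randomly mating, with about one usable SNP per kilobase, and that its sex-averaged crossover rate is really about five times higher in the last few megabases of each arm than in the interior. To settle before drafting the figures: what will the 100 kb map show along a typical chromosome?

I need the scale of what LDhelmet estimates, which is the population rate, rho = 4Ne × r. One SNP per kilobase in 40 haplotypes implies a diversity of roughly 0.00025 per base. With a mutation rate near 10⁻⁸, that suggests an Ne of around 6,000, or somewhat more allowing for filtered sites. Taking rough rates of 0.5 cM/Mb inside and 2.5 cM/Mb distally, I get rho of about 0.1 and 0.6 per kilobase.

Could the signal saturate at the ends? That would require neighbouring SNPs to be almost independent, with rho of tens per interval. I am more than an order of magnitude below that. A 50-SNP window spans rho of roughly 5 inside and 30 distally, so both contain informative decay of linkage disequilibrium. Intense hotspots may be underestimated and phasing errors may lift the background, but I expect these to compress the contrast only modestly.

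I also wonder whether the chains will converge. A 60 Mb chromosome has about 60,000 intervals, so a million iterations is not lavish for locating every rate change. However, it allows over a thousand proposals per 100 kb window, each window averages about 100 SNPs, and each terminal region contains dozens of windows. Poor mixing could shift individual 2 kb peaks, but it would have to produce severalfold errors across megabases to hide this pattern. That is unlikely, and a second seed and the linkage map provide easy checks.

I expect the 100 kb map to show a low, jagged interior rising over the last few megabases to roughly five times that level, perhaps a little less. Two-armed chromosomes should look U-shaped, while one-armed chromosomes should rise mainly at the distal end. Masked duplicated regions will leave gaps at some tips, which I should draw as missing data. The 1 Mb map will show the same shape more smoothly.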